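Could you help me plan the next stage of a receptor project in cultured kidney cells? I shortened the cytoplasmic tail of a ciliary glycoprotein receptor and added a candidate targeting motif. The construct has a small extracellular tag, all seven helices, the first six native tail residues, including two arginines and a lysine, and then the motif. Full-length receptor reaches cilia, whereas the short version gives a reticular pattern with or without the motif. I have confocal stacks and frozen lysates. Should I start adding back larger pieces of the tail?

Yes, go ahead with the add-backs. A cut flush with a transmembrane helix can make a motif look inactive by removing the basic residues that help seat the helix. Your construct keeps its native arginines and lysine at that boundary, so look for another folding or export defect.

1. Confirm where the protein is. Co-stain for the endoplasmic reticulum (ER), and stain the extracellular tag on unpermeabilized cells to detect any surface pool.
2. Digest your lysates with endoglycosidase H, alongside untreated samples and a fully deglycosylated PNGase F control. Resistance indicates passage through the Golgi. If full-length receptor acquires resistance and the truncations stay sensitive, ER retention is the likely reading.
3. List the larger elements that you deleted, such as an amphipathic helix 8, any lipid attachment sites and the distal tail. Restore them in separate constructs, each with and without the motif. Putting everything back at once would not reveal which part matters.
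4. Keep the small tag where it is. A fluorescent protein at the cut could stabilize the receptor and hide the defect you are mapping.
5. Divide background-subtracted ciliary signal by background-subtracted whole-cell signal, and average within each independent transfection. Measure full-length receptor, an untargeted membrane protein and an ER resident in the same way. Specific targeting requires enrichment above the untargeted reference.
6. If these cells make the receptor themselves, repeat the informative constructs in knockout cells and remeasure the references. Native receptor may help a defective partner travel.

If an element restores ER exit regardless of the motif, it probably supports folding or export. If adding the motif to that construct then raises ciliary enrichment, you have evidence that it contributes to targeting. For now, report that the motif does not deliver this truncated receptor to cilia.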